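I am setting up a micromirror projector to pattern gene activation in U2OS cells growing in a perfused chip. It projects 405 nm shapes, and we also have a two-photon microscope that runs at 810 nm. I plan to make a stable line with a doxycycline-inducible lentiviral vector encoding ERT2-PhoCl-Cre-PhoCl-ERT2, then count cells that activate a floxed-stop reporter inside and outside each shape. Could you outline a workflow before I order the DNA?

Change the order to Cre-PhoCl-ERT2-linker-ERT2. Specify complete Cre, including its first 16 residues, with no N-terminal tag, and make the linker about seven residues of glycine and serine.

Your symmetrical version risks giving crisp red shapes that never become recombined cells, whichever instrument supplies the light. It needs two separations per molecule, so an independent cleavage probability of p releases just p². That may not be the whole explanation, and the supporting evidence is slim, so validate the replacement in your cells. Its advantage is that one break discards both anchors, while the second ERT2 curbs the heavy leak you would get with one.

Then proceed in this order.

1. After transduction, check the integrated cassette by PCR and sequencing, because lentiviral delivery can delete repeats. A transposon is your fallback.
2. Induce, and collect dim and bright green cells separately. Only then add the reporter, so it stays unswitched during sorting.
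3. Perfuse doxycycline for 24 hours, testing around 2-10 nM, and flush it out. Modest, short-lived expression is your main protection against labelling outside the shapes.
4. Start projecting right away, because you have only about a day of protein. Set 0.5 mW/mm² at the cells and expose for 30 seconds at zero, four and eight hours. Adjust using red images taken immediately, before the signal fades. Skip the 810 nm laser, which should not be expected to convert PhoCl.
5. Keep separate chips for no treatment, light alone, doxycycline alone and both. Count switched cells after five to six days, when leak has had time to show.
6. Rank conditions by (both − no treatment)/(doxycycline alone − no treatment). Use the highest that fills your shapes adequately, and expect some stray positives.

If nothing switches, challenge the reporter with constitutive Cre. A Cre blot of nuclear and cytoplasmic fractions also helps: nuclear protein around 137 kDa means uncut fusion is leaking in, and a smaller, light-dependent nuclear band means release.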